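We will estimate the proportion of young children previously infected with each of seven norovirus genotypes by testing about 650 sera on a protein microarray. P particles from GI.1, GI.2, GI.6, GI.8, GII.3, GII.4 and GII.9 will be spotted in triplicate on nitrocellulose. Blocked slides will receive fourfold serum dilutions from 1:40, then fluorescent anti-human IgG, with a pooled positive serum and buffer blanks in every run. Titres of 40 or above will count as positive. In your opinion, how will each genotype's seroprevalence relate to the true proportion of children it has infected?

P particles present the protruding domain of the capsid, which carries both genotype-specific epitopes and epitopes conserved among related viruses. The array detects IgG bound to either kind, so it cannot tell which virus raised the antibody.

Could that sharing be enough to alter the estimates? Here it could. The panel has four GI and three GII antigens, and cross-reaction within a genogroup is substantial. A child with a GII.4 titre in the thousands needs only a few percent cross-reactivity to reach 40 against GII.3 or GII.9. Triplicates, blanks and the pooled serum will not reveal this, because the binding is real.

Seroprevalence will therefore tend to overestimate the proportion infected with each genotype, probably most for uncommon genotypes with a common relative. Waning antibody will offset this in some children, so no simple correction applies. The authors should report the figures as seroreactivity, draw their firmer conclusions at genogroup level, and test a subset by glycan-binding blockade or cross-absorption before attributing infections to particular genotypes.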